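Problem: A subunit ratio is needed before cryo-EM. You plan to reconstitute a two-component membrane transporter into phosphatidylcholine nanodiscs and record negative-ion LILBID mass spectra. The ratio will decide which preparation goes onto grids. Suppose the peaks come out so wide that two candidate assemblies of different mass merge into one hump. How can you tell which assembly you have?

Rebuild the discs with dimyristoyl phosphatidylglycerol (DMPG). Attached lipids widen peaks, and in empty discs, judged by width, DMPG leaves roughly half as many on the scaffold as dimyristoyl phosphatidylcholine. Specify the chains too, since the dioleoyl forms of both lipids leave about equal numbers. Expect narrower transporter peaks, and check this in a new spectrum. Lipids can change assembly, so confirm activity and oligomeric state in DMPG, for example by a transport assay and crosslinking. Assign the ratio and commit to grids only when the candidates separate and both checks pass.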